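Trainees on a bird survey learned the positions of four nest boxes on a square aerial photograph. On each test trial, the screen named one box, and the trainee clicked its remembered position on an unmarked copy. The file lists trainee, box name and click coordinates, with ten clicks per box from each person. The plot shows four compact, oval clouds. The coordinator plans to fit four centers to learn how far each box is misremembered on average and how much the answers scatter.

Begin with what produces a click. A trainee is asked for box k, whose true position is t(k), and responds with

x = t(k) + b(k) + u(i,k) + e.

Here b(k) is the group's average displacement, u(i,k) is trainee i's personal departure from it, and e is trial noise. The last two terms have mean zero.

Fixing the number of centers causes trouble when targets are scattered at random and the centers stand for an unknown set of memory attractors. A fit can then merge or miss regions, and one needs to pass responses from person to person to map their density. Here, every click answers a request for one of four named boxes. The count and the membership of each cloud are recorded facts, so the planned fit is right.

The calculation follows from the equation.

1. Group the clicks by box name. No clustering algorithm is needed.
2. Average each trainee's ten clicks for that box to obtain m(i,k). This reduces trial noise and leaves one independent value per person.
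3. Average these values over the n trainees to obtain the center c(k). Its expectation is t(k) + b(k).
4. Estimate the displacement as c(k) − t(k), and convert its length to meters using the photograph's scale.
5. Calculate the sample covariance S(k) of the trainee means. The estimated covariance of the center is S(k)/n, and the square roots of its diagonal entries are the horizontal and vertical standard errors. Treating all clicks as independent would usually understate them.
6. Describe repeatability by the covariance of each person's clicks about their own mean, averaged over trainees. Use S(k) to describe how their average answers differ.

Report the four displacements with their uncertainties and scatter. They describe how well these particular boxes are remembered, which is what the coordinator asked.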